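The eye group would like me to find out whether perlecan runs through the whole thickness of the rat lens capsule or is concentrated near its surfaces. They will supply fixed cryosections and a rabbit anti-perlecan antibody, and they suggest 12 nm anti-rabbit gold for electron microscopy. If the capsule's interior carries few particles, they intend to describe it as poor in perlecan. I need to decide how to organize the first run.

The lens capsule is a dense basement membrane, and their conclusion would rest on an absence of gold in it. In mouse kidney cryosections, a rabbit antibody to agrin's C-terminal end with a 12 nm gold secondary leaves the glomerular basement membrane nearly unlabeled, despite ready detection by fluorescence. Adding a bridging antibody exposes two agrin layers. I can't assume that this carries over to lens perlecan, but if it does, we would report a false shortage.

I will compare adjacent sections. After the primary, one gets anti-rabbit gold. The other gets unconjugated goat anti-rabbit IgG, washes and anti-goat gold. Each method gets its own no-primary control, and all are blocked with IgG-free bovine serum albumin without goat serum. I will count particles per length of capsule and note their depths.

Should both fail, I will check each conjugate on an exposed antigen with a rabbit primary, bridged where needed, and replace any failed reagent. With working conjugates, I will confirm the perlecan antibody by fluorescence and try smaller gold.

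A clear unbridged pattern above background means I keep their protocol. If only the bridged sections give one, I switch to the bridge.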